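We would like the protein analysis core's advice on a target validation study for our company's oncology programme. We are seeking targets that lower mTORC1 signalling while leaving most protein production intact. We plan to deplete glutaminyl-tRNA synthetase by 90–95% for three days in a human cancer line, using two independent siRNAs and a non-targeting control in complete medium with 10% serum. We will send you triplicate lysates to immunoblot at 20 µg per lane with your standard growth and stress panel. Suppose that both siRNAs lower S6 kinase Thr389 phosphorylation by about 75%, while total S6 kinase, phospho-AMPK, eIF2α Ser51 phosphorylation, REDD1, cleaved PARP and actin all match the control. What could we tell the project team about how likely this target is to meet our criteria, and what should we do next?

Does this look like the desired profile? At first sight it does. Two siRNAs make an off-target effect unlikely, stable total S6 kinase excludes loss of the protein, and I see no sign of energy stress or apoptosis.

What else would I expect the knockdown to do? This enzyme supplies the glutaminyl-tRNA needed for nearly every cytosolic protein. The remaining 5–10% might suffice, but three days at that level could restrict elongation, and nothing in the panel measures synthesis.

Doesn't normal eIF2α phosphorylation reassure me? It does a little, since uncharged tRNA should activate GCN2. However, that response can fade through feedback or be weak in a given line, and elongation can slow without it. REDD1 is short-lived, so its persistence is mildly encouraging, but increased transcription could offset reduced translation.

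Can I lean on actin? I cannot, because it is long-lived, and loading 20 µg per lane normalises away any general fall in protein output. Cultures making much less protein could give identical bands.

Wouldn't blocked translation raise S6 kinase phosphorylation instead? Acute blockade often does, so the fall may reflect a real signalling link. That link could still coexist with substantially impaired synthesis.

What would I tell the team? The knockdown lowers an mTORC1 readout, but preservation of protein production is untested. Given the enzyme's essential job and the depth of depletion, I think it is more likely than not to fail that criterion, though my confidence is only moderate.

What would I do next? I would repeat the knockdown and measure day-three synthesis per viable cell with a short radiolabelled leucine pulse, alongside Thr389. I would label in complete medium, since amino acid starvation itself alters mTORC1, and include rapamycin to show how much synthesis is lost through comparable S6 kinase inhibition alone. I would advance the target only if most synthesis survives with both siRNAs.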